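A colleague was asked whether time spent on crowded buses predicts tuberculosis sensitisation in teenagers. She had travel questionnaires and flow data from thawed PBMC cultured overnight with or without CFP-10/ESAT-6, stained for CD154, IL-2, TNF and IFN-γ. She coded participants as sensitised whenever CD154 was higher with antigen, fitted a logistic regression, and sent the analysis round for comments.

Subtracting CD154 background is the natural first move, but leftover noise and non-specific activation can label many unsensitised teenagers positive, obscuring any association with travel.

She should rebuild the outcome from CD4 cells expressing any of the three cytokines, comparing paired well counts with the mixture model MIMOSA. A responder must reach both a false discovery rate of 0.01 or lower and three times background. Experience with CD154 is mixed across laboratories, so before refitting she should check both definitions against interferon-gamma release assay results from this population.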